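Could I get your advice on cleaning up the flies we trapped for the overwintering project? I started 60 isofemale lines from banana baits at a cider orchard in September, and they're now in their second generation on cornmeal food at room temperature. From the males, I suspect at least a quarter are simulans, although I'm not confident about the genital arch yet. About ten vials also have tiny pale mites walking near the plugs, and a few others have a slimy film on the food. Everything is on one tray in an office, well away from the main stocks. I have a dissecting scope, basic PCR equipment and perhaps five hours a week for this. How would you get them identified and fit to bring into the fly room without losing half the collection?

Keep them in quarantine, deal with the mites first, and identify each line from its males while you clean it. Expect six to eight weeks. The simulans lines will be your main loss, and good backups should protect the rest.

1. This week, transfer every line to fresh food, handling clean vials first. Use tight, dense plugs, put infested vials on a separate tray, and stand both trays on mite paper or in a soapy water moat. Wipe surfaces with 70% ethanol, and never visit the fly room afterwards that day.

2. Treat the mites by rapid transfer. Pale ones near plugs are usually food mites. Move about 20 adults, checked under the scope for hitchhikers, to fresh food every two or three days for three or four transfers, then breed from the last vial. Keep a sealed-off backup until larvae appear, and freeze discards.

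3. Give slimy lines the same transfers, since the film is probably bacterial and plenty of larvae help suppress it. If slime or mites persist, collect eggs, dechorionate for two minutes in 50% household bleach, rinse well and move them to clean food. Avoid antibiotics, which can remove Wolbachia and alter your phenotypes.

4. Examine three to five males per line. The posterior lobe of the genital arch is large and clamshell-shaped in simulans, but small and hooked in melanogaster. Known males of each species alongside make this much easier, and chilled or ethanol-preserved flies give you time to look.

5. Resolve doubtful lines with a published species-diagnostic PCR, including both controls. Alternatively, cross their males to melanogaster virgins. Offspring of both sexes indicate melanogaster, only daughters indicate simulans, and no offspring is inconclusive.

6. Admit lines after two generations without mites or slime, inspecting three-week-old vials, where mites show best. Keep duplicates of each.

To fit five hours a week, identify the infested lines first so you don't spend time rescuing unwanted simulans. Freeze some flies from every line now as a record of the original collection.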